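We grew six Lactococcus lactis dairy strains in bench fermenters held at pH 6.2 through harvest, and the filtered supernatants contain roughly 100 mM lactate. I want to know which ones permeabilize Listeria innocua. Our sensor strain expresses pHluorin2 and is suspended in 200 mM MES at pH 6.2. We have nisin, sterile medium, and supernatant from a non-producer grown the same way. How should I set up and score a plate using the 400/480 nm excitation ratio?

You can use these supernatants as they are and score the ordinary ratio. That ratio becomes unreliable when spent medium is both rich in lactate and acidic, around pH 4–4.5, because such samples can erase the sensor's excitation peaks even after mixing with buffer. Your fermenters kept the cultures at the assay pH, so there is nothing to neutralize. Near pH 6, this much lactate is not expected to kill the sensor during the assay.

1. Dispense 100 µL of well-mixed sensor suspension per well into a black microplate, allowing for replicates of every sample and control.
2. Add 100 µL of each test supernatant to its wells.
3. Give the intact controls 100 µL of sterile medium at the same pH. Give the fully permeabilized controls the same volume of medium with nisin, to a final concentration of 10 µg/mL. Put the non-producer supernatant in a third set.
4. Incubate the plate for 30 minutes.
5. Record emission at 520 nm after excitation at 400 and 480 nm, and calculate R = F400/F480. Damaged cells equilibrate with the mildly acidic buffer, which lowers their internal pH and therefore R.
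6. Convert each value using percent intact = 100 × (R − Rnisin)/(Rmedium − Rnisin). The two reference ratios should be well separated, and the non-producer should lie close to sterile medium.
7. Call a strain a hit at 50% intact or less, and confirm it with fresh supernatant harvested at pH 6.2.

If you also want to find inhibitors that leave membranes intact, add an equal volume of rich broth to the assay mixtures, using wells large enough to hold it. Compare the rise in absorbance at 600 nm over four hours with untreated and antibiotic controls.

A negative result covers this sensor, this dose and these fermentation conditions. The same strain might still be active against another target or when grown differently.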